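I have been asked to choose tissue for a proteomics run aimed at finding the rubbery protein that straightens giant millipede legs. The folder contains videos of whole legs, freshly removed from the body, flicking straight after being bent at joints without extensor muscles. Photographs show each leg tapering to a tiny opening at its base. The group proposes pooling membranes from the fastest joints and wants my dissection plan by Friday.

That tiny basal opening could retain hemolymph, so bending may pressurize the leg and straighten it without any rubbery protein. Before choosing tissue, I will film comparable bends in saline before and after removing the coxa, the basal segment. Then I will isolate a joint, cutting both neighboring segments midway and leaving them open. If recovery slows to seconds and the isolated joint stays bent, pressure is the probable driver and our search needs rethinking. If it stays fast until I cut the ventral membrane, sparing the dorsal hinge, that membrane is worth sampling.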